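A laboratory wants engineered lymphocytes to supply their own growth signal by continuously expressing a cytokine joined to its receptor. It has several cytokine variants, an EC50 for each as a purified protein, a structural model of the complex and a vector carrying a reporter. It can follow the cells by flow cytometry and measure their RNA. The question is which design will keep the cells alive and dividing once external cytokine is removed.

Picking the lowest EC50 may deliver a fusion that performs like starvation, while discarding a weak ligand that would have worked.

To see why, think of signal as roughly the number of available receptors multiplied by the fraction productively engaged. A brief soluble titration starts every variant with the same receptor pool, so it mostly compares engagement. Tethering raises local concentration and lets even weak ligands engage, shrinking the strong binder's advantage. However, the pools need no longer be equal. A tight binder might engage soon after synthesis and send its receptor for degradation. That mechanism is unproven, but it shows why saturated binding need not mean equal signal. The procedure follows.

1. Since EC50 does not predict availability, build an affinity series, including selective variants around a hundredfold weaker than the best. Tentatively expect a weak one to win.
2. Since engagement also depends on geometry, combine every ligand with several linkers spanning the modeled distance, both glycine-serine and CD25-derived for IL-2.
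3. Since signal changes over time, withdraw cytokine and measure phospho-STAT5 at 15–18 hours after transduction and near day three, against starved and fed controls.
4. Since an attached ligand can reach neighbors, measure untransduced cells in those wells.
5. Since survival requires lasting signal, rank by E = (reporter-positive fraction on withdrawal day five)/(fraction on day one). Values above one indicate enrichment. Confirm with Bcl-2 and dye dilution.
6. Explain failures before raising affinity. A fading peak with Socs2 and Cish induction points to feedback. Consistently low signal without induction, despite transgene RNA, points upstream, so compare surface and total fusion protein.
7. Confirm responses to native IL-2 and other common gamma-chain cytokines. Restrict expression to the intended lineage, because autoreactive conventional T cells can benefit too.

Evidence for reversal is confined to one mouse receptor system. Weaker is not always better, and each new system needs this screen.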